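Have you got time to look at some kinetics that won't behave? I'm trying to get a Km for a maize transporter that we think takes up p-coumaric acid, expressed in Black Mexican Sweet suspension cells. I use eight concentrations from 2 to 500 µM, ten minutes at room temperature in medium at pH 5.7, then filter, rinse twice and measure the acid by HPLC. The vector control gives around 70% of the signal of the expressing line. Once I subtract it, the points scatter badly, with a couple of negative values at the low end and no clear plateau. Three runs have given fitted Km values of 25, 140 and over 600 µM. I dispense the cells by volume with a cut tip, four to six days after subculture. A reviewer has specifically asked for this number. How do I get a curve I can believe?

Your main problem is most likely passive uptake. At pH 5.7, several percent of p-coumaric acid is uncharged, diffuses in and is trapped in the cytosol. With background at 70%, a 10% error in each line becomes about 40% in the difference, enough to explain those Km values. Before another curve, compare both lines at pH 5.7, 6.5 and 7.0 with 20 µM substrate in well-buffered medium. Higher pH cuts diffusion but may also slow a proton-coupled transporter, so choose the condition with the largest difference relative to its scatter.

Next, ten minutes is probably beyond the initial rate, and gives the cells time to conjugate the acid, hiding it from your measurement. Sample at 0.5, 1, 2, 5 and 10 minutes at low and high concentrations, and work within the linear range. Keep rinses ice-cold and identically timed, and include a zero-time blank.

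Check extracts of fed and unfed cells for esters by alkaline hydrolysis and for glucosides with β-glucosidase. If conjugation is appreciable, calculate rates from free plus conjugated acid. Confirm the direction too, since even an exporter can raise the free pool while depleting conjugates. That may not apply here, but measuring both forms in cells and medium will check it. With comparable recovery, an importer should leave a larger share of the total in the cells than the vector control does.

Cell amount and age will add scatter. Use one fixed day after subculture, wash and adjust both lines to the same density, keep them swirling as you dispense, and normalise to the weight of each filtered sample.

Then run about ten concentrations in quadruplicate on three independent cultures, checking that the highest doses don't shift the pH. Fit the unsubtracted data from both lines together, with a shared linear background and a Michaelis-Menten term for the expressing line, weighting for the larger variance at high signal. If the vector curve bends, add a shared saturable term. Keep the points that gave negative differences, and report a profile-likelihood confidence interval.

If background still dominates, try a stronger-expressing line, radiolabelled substrate for shorter incubations, or Xenopus oocytes. Give the reviewer an apparent Km only if its interval is bounded and your concentrations extend several times above it. Otherwise, show the data and explain that saturation could not be resolved over the range tested.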